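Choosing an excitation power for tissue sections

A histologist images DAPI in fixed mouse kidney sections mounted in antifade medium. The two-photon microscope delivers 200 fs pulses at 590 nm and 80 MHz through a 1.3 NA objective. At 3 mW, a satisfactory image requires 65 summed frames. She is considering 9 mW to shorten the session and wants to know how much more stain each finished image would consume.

Assuming squared signal and cubic bleaching predicts 27 times faster fading and triple the dose. Bleaching exponents, however, differ between dyes. For DAPI under these conditions, start with a bleaching exponent b above 1 but no higher than 2, and a signal exponent s near 1.7.

For a power ratio r, fading per frame scales as r^b, frame number as r^(−s), and dose at equal photon counts as r^(b−s). Tripling power therefore gives 3–9 times faster fading, as few as ten frames, and roughly unchanged dose, about 0.5–1.4 times the original. Plan on the upper end. Saturation can appear above roughly 7 mW, and if signal rises only fivefold, the dose could reach 1.8 times.

These estimates rest on limited evidence and should be checked on the actual sections. Measure signal per frame, S, and fading rate per frame, k, on fresh fields at three or more powers, correcting for laser drift. Log-log slopes against power give s, below any flattening, and b. Choose the fastest setting with acceptable k/S, then inspect finished images at matched counts.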